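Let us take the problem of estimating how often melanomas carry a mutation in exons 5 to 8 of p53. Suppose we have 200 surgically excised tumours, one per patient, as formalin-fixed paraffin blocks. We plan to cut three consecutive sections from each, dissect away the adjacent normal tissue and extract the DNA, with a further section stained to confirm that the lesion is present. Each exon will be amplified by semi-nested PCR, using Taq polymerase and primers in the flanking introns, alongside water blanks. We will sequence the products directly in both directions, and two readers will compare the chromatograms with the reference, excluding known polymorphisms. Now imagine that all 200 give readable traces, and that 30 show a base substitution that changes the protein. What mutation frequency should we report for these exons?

Let's follow one p53 molecule from the tumour. It sits in formalin for hours, becoming cross-linked, then in wax, perhaps for years, where it fragments and some cytosines deaminate to uracil. We recover it from just three trimmed sections, possibly alongside melanin, which inhibits PCR. If it still spans both primers, Taq copies it, placing adenine opposite each uracil. The damage is now a permanent C-to-T change, and Taq can add early errors of its own.

Would we see that change? Among a thousand amplifiable copies, it would vanish into the baseline. Among roughly five or fewer, it could make a convincing peak. Small fixed lesions can fall into that range, and semi-nested PCR produces readable traces even from a single molecule. Our 200 successes therefore don't establish that we had enough template.

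How much would matter? We are reading roughly 550 coding bases per tumour, or 110,000 altogether. Just one visible protein-changing artefact per 10,000 bases would supply about 11 of our 30 positives, which is quite plausible for this material. Both sequencing directions read the same altered product, both readers see the same peak, and water blanks contain no damaged DNA. We can't rely on the mutation spectrum either, because sunlight also causes C-to-T changes.

So we should not yet report 15% as the mutation frequency. We have 30 candidates, and the number of real mutations among them is probably lower, by an amount only retesting can establish. We should amplify each again from the original DNA, or preferably fresh sections, ideally after uracil-DNA glycosylase treatment, and accept only identical changes that recur independently. Similarly small samples of the adjacent normal tissue would help gauge the artefact rate. We then report the number of confirmed tumours divided by 200.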